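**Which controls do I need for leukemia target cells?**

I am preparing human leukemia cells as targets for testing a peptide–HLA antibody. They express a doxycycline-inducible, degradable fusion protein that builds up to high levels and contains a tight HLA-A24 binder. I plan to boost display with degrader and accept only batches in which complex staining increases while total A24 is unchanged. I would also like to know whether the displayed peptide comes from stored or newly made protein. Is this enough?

Your acceptance rule could reject your best batches. Class I molecules need suitable peptides to leave the endoplasmic reticulum efficiently and remain stable, and those peptides appear to be limiting. A degrader releases peptides from many hours' worth of protein at once, so total A24 can rise as part of the intended response. Test specificity this way instead.

1. Prepare cells with degradable antigen, parental cells and cells with antigen lacking the degradation tag. Give each degrader or vehicle, keeping doxycycline matched. The untagged antigen's abundance and presentation should not change.
2. Collect samples from about 30 minutes to a day. Display can peak near two hours and then fade, so an overnight reading may underestimate it.
3. Measure the antigen, the complex, total A24 and another expressed allotype that does not bind the epitope. Use allotype-specific antibodies, because a pan-class I stain pools the signals you need to separate.
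4. Subtract the fluorescence of stained parental cells from the complex signal. Calculate the degrader-dependent percentage as 100 × (1 − untreated/treated). Report totals separately, since dividing by A24 shrinks the induction by A24's own fold increase.
5. Read the pattern. A rise confined to A24 in cells with degradable antigen supports increased peptide supply. A rise in parental cells indicates an antigen-independent drug effect. If both allotypes rise only in expressing cells, consider additional epitopes or effects of losing the protein.
6. To examine stored antigen, induce, withdraw doxycycline, confirm that the transcript has fallen, and then add degrader. To examine new synthesis, start induction and degradation together. Give each arm its own vehicle control.

Do not require A24 to rise, either. Rising totals have been shown in only one mouse macrophage line, and no general effect size is established. Scarce antigen, weak binding or an already saturating peptide supply may leave the total flat, so establish the pattern in your own cells.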